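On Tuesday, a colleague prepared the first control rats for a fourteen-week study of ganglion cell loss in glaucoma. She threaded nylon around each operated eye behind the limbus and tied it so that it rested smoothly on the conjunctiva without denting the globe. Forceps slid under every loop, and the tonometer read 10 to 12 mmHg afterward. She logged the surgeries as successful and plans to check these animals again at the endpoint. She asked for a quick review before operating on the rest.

These loops should be redone. A suture resting flat can pass both of her checks and still roughly double the pressure within three to five weeks, even in adults. Affected controls lose ganglion cells, making the glaucoma effect look smaller. She should tie each sham very loosely and confirm that gaps remain visible between thread and conjunctiva after the last throw. She should then measure pressure weekly, awake and at the same hour, against a rule chosen now, such as at least 80% of readings below 20 mmHg. Even loose loops sometimes fail, so she needs spare rats.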